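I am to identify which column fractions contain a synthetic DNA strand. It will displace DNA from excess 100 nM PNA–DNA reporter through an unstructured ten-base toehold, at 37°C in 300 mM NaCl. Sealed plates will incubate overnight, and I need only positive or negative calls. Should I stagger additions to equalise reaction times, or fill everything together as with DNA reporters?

I am importing a routine across chemistries, which can import false expectations too. Amplitude norms from one calcium indicator can similarly make healthy neurons look weak with another.

Here, DNA habits would overstate speed. Displacement from PNA improves through ten toehold bases instead of saturating at six, and only nears 10⁵ M⁻¹s⁻¹. Early readings could therefore miss positives.

But my plates sit overnight. Even at 3 × 10⁴ M⁻¹s⁻¹, 90% signal takes about thirteen minutes, so a few minutes between wells cannot change a call. I will keep the ten-base reporter, fill everything together, and read once in the morning against the usual blanks.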